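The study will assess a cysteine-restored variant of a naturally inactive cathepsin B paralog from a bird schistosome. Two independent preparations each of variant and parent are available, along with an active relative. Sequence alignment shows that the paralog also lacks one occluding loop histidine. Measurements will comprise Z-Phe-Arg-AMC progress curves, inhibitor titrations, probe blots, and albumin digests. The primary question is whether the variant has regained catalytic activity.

The primary comparison will be between the blank-subtracted initial slopes of variant and identically handled parent. Because self-digestion may erase activity quickly, a pilot time course with dense early sampling will set the exposure to immobilized pepsin. Samples will receive 10 µM pepstatin A, be cleared of beads, and be read at once.

We will declare rescue if both variant preparations cleave substrate, rates increase with processing and concentration, and the parent and pepsin-only mock remain at background. Albumin digestion in pepstatin will provide confirmation. Runs lacking processed, surviving parent on a gel will be repeated. Comparable activity in the parent will prompt a search for contamination.

Inhibition and DCG-04 labeling will be descriptive outcomes only. Substitutions left unrepaired may weaken ligand binding, so a conventional E-64 cutoff could misclassify an active variant. E-64 and CA-074 will be tested from 0.01 to 100 µM, with fifteen-minute preincubations that also apply to vehicle. Residual activity will equal the inhibited slope divided by the vehicle slope after blank subtraction. Prior evidence is sparse, so we will assume neither resistance nor sensitivity.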